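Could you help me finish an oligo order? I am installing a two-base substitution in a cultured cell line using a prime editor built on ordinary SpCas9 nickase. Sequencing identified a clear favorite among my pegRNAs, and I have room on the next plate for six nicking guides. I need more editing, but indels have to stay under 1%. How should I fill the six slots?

Give the first slots to guides that recognize only the finished edit, known as PE3b guides. They largely avoid the simultaneous nicking that makes conventional PE3 guides prone to indels.

To find them, put both substitutions into your sequence file and inspect the strand opposite the pegRNA protospacer. Collect every 20-base target ending just before NGG or NAG. Including NAG matters most here, since few targets overlap an edit and an NGG search often comes back empty. Your enzyme uses NAG weakly, but sometimes well enough.

Retain targets where the edit supplies the PAM or changes the protospacer, ideally within ten bases of the PAM. Closely spaced nicks are allowed. Only leftover slots should go to NGG PE3 guides about 40–100 bases away.

Run replicates beside untreated and pegRNA-only wells. NAG guides have little track record, and a dead one would easily pass your 1% limit, so demand an editing gain too. Of the guides meeting both conditions, take the highest ratio of correct edits to indels. If all fail, use the pegRNA alone.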